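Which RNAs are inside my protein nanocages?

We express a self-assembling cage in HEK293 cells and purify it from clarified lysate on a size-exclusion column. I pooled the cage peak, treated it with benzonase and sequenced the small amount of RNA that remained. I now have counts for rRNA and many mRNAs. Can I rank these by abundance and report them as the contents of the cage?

Best answer: Those counts cannot yet identify the contents. Cellular RNA-protein complexes can elute with cages and shelter RNA from benzonase. If your cages carry little RNA, that material may supply most of the reads.

Grow equal numbers of cage-expressing and empty-vector cells, ideally three times independently. Run both lysates on the column and collect the same elution volumes, even where the control trace is flat. Digest, extract and sequence them identically, recording yields. A buffer run or total cellular RNA cannot show what survives at that position.

Compare the libraries in edgeR. Enrichment is roughly cage counts per million (CPM) divided by control CPM. After dropping low-count transcripts, start by requiring eightfold enrichment and an adjusted p below 0.01. Confirm by RT-qPCR on equal fraction volumes, since sequencing gives only proportions. Then check that opening the cages makes candidates digestible, treating the control likewise.

Describe everything else, however abundant, as indistinguishable from background. The evidence for this problem is limited and comes from gradients, so your control must establish its size on a column.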